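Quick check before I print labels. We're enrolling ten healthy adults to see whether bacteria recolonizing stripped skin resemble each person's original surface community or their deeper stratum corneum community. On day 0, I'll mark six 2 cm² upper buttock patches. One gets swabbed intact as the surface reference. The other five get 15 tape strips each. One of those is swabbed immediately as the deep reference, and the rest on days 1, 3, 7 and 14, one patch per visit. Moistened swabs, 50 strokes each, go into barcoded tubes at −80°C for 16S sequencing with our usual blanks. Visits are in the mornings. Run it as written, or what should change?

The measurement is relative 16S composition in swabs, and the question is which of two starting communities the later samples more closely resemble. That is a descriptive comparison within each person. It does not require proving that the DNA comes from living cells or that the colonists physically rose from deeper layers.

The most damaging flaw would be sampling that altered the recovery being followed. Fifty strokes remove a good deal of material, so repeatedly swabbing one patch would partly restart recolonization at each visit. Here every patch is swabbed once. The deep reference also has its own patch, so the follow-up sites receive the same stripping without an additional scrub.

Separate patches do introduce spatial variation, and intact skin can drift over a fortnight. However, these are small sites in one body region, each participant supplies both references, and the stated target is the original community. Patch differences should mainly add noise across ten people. Each patch is only 2 cm², however, which offers little bacterial DNA even when intact. How much remains after 15 strips have removed the most populated layers? The design asks one treatment both to clear the skin for recolonization and to leave a community worth sequencing. Those aims conflict. A reference dominated by contaminants could make recovery look falsely surface-like, and blanks could only flag the loss.

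This argues for a shallower reference but supplies no strip count. The working number is empirical: on the upper buttock, a community is generally recoverable at about 10 strips and may be undetectable by 15. Support for that limit is slight, and it does not hold in every lab.

Change the deep reference to about 10 strips on its own patch, keeping 15 for the four follow-up patches. Before enrolment, check the choice with a small 16S qPCR series at 0, 5, 10 and 15 strips, moving the reference if the deepest level dependably above blanks differs in your hands.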